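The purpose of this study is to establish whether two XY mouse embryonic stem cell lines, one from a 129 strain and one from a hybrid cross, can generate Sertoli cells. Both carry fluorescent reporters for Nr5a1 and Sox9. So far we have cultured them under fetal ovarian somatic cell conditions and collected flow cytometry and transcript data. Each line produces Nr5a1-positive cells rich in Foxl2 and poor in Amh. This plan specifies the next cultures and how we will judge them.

The primary comparison will be 20 μM IWR1 against vehicle from day 4. Our existing cultures cannot answer the question, because without WNT inhibition these conditions favor ovarian fate even in XY cells.

Both arms will retain BMP4. Its ovarian role in embryos might suggest withdrawal, but functional Sertoli-like cells arise in its presence, and blockade is untested. We will not substitute extra FGF9, which cannot replace the inhibitor, or use the customary 2 μM IWR1, which is tenfold below the established dose.

1. We will induce epiblast-like cells for 42 hours, then use supplemented Glasgow's medium with 10% KnockOut Serum Replacement.

2. On day 0, we will form aggregates in 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF. CHIR99021 is retained to induce Nr5a1.

3. On day 2, we will switch to 3 μM retinoic acid, 30 ng/mL Sonic hedgehog, 1 μM PD0325901, 1 ng/mL BMP4 and 50 ng/mL EGF.

4. On day 4, we will supply 20 ng/mL BMP4 and 2 ng/mL FGF9, with either 20 μM IWR1 or vehicle.

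5. On day 8, we will count and sort Nr5a1-high, Sox9-high, PDGFRα-negative cells, as day 6 would precede full differentiation. Controls should contain almost none. Nr5a1-low, PDGFRα-positive cells will be scored separately as interstitial.

6. In Nr5a1-positive cells from each arm, we will test for increases in Amh, Dhh and Hsd17b3 and decreases in Foxl2, Fst and Rspo1.

7. We will stain for AMH and PAX8, since Sox9 alone would also count supporting-like cells.

8. We will inject sorted cells into neonatal seminiferous tubules, selectively ablate host Sertoli cells, and look for spermatids in donor-lined tubules after five to seven weeks of culture.

Functional evidence for the method comes from a single line, so each of ours will be tested separately. We do not expect mature sperm and will make no claim about testis formation without host tissue.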